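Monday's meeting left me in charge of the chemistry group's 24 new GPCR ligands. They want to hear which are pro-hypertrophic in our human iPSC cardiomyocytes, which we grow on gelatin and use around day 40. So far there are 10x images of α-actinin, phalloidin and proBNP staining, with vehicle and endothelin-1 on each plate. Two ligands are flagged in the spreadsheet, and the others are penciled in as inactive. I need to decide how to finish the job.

I must run qPCR on all 24 ligands, including the 22 that look quiet. In these cells, a compound can raise NPPA or NPPB mRNA two- to fivefold and escape both proBNP staining and 10x morphology. If I confirm only the flagged pair, I will never find such compounds.

First I will see whether our wells give enough RNA. Day 40 meets the 30-day minimum, so I can treat as soon as cells are ready, using nontoxic doses for 24 hours in medium without serum. I want four differentiations, or five if possible.

The controls need an addition. Endothelin-1 at 100 nM is strong enough to show up even in an insensitive assay, so I will put 10 nM bryostatin-1 beside it and vehicle to represent a middling response.

I will read both genes, as a weak ligand might move only one. Each ΔCq is the gene's Cq less the average for ACTB and 18S, and fold change is 2^−(ΔCq ligand − ΔCq vehicle). Replicate wells get averaged, and my n is the number of differentiations.

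I can start with 1.5-fold as the hit line, but it is unvalidated, and our vehicle noise should set the final value. "Inactive" goes in the spreadsheet only when both agonist controls have responded and neither gene's upper confidence limit reaches the line. Anything uncertain gets another run.

Pictures remain useful as backup. I will take perinuclear proBNP at 24 hours, adding brefeldin A at hour 21, and cytoskeletal area and intensity at 48. I should not reject a plate because endothelin-1 gives brighter fibers, somewhat less fiber area and no growth. Images can eliminate ligands only if they dependably catch bryostatin-1.

Little is known about how widely this pattern holds, so I will try sparser plating or confocal volumes on our line. Until I see growth, I will claim only hypertrophy-associated signaling.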